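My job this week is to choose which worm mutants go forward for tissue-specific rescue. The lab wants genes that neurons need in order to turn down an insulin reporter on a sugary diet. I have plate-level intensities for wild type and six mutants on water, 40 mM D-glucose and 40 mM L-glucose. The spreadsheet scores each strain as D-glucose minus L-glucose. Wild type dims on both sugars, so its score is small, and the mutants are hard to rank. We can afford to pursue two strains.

The shortlist depends on what that score measures. Subtracting L-glucose removes everything the two sugars have in common, as though it were all osmotic. But L-glucose is just as chemically reactive as D-glucose and can reproduce a glucose response. A mutant that had lost this shared response entirely could score the same as wild type, and I would pass over the gene we most want. Scoring against water would not fix this, because I might then pick mutants in osmotic sensing. I need sorbitol plates before I rank anything.

1. I will run every strain on water (W), sorbitol (S), L-glucose (L) and D-glucose (D) in parallel, on several independent days. Sorbitol run alone now would be confounded with the day.

2. Each 10 mL plate will get 400 µL of water or 1 M stock, for roughly 40 mM, and a day to dry before seeding. L4 animals will stay on for 24 hours, which limits developmental differences.

3. For each strain, I will calculate D − W = (S − W) + (L − S) + (D − L), with an interval for every term. These represent the osmotic, shared nonosmotic and D-specific parts, provided that effects add and sorbitol imposes a similar osmotic load.

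4. I will read wild type first, testing each glucose directly against sorbitol. If both fall below it, there is a glucose response to pursue. If all three solutes dim the reporter alike, we are probably studying osmolarity and should rethink the rescues. An unclear answer calls for another, chemically unrelated osmolyte.

5. If the glucose response holds, I will rank mutants by how much of the wild-type D − S they lose, estimating that difference between strains directly. L − S will show whether the loss lies in the shared part.

6. I will retest wild type and the best two on killed bacteria, keeping all four conditions, because a live lawn can metabolize sorbitol as well as D-glucose.

My recommendation will leave the mechanism open. Glycation could explain a response to both sugars, but nothing here tests it.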